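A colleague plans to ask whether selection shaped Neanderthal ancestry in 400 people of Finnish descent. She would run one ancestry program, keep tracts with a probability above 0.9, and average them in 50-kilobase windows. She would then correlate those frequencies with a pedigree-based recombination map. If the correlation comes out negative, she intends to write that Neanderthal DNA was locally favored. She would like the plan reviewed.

The conclusion would rest on detail that changes with the program. In people of European descent, Neanderthal maps from different programs agree only weakly at tens to hundreds of kilobases, although they agree well above several megabases. Some correlate negatively with recombination at the finest scales, probably because the longer tracts in regions of low recombination are easier to detect.

She should run a second program on the same people, and compute frequencies from both mean posterior probabilities and thresholded calls. After placing these and recombination on an even grid, she should separate the scales with a maximal overlap Haar wavelet transform. At each scale, she should correlate the maps with each other and with recombination, weighting chromosomes by length and omitting each in turn for error bars.

Before interpreting a negative sign, she should run both programs on genomes simulated without selection, using her recombination map. If the calls turn negative while the true ancestry does not, she should drop the claim. Where her maps conflict, her first move should be to try confining the paper to scales where they concur.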